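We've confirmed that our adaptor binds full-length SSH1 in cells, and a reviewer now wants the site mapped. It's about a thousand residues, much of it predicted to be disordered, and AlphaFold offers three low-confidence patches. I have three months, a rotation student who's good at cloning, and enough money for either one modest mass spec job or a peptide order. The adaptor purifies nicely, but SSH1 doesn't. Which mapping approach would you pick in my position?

I'd map it by truncations, using your purified adaptor to pull tagged SSH1 fragments from HEK293T lysate, which avoids purifying SSH1 and preserves phosphorylation.

- Spend the first month on six to eight overlapping GFP fusions, keeping folded domains and the AlphaFold patches intact. Include full-length and GFP-only controls, plus phosphatase inhibitors.
- In the second, narrow the hit to about 30 residues and make alanine blocks.
- In the third, show by co-IP that a small mutation disrupts binding in full-length SSH1, and buy wild-type and mutant peptides to confirm direct binding. The mutation might act by raising inhibitory phosphorylation, so blot for phospho-Ser978 and compare S937A/S978A with and without it. Restored binding suggests an indirect effect.

Test phosphatase-treated lysate early, since lost binding means you may need phosphopeptides. If no fragment binds alone, try internal deletions and spend the money on crosslinking mass spec of the pulled-down complex.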